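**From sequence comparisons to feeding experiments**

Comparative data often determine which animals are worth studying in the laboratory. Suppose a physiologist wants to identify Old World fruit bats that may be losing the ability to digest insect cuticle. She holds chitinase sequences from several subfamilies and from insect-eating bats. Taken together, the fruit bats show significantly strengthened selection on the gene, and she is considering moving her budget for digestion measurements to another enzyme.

That decision should wait for an analysis of each major lineage. RELAX relates dN/dS on test and reference branches through ω(test) = ω(reference)^K. With all fruit bats in the test set, only one K is estimated. A subfamily under intensified selection can lift it above 1 although another, on a similar diet, lies significantly below 1. The very animals she seeks would then be hidden, however well the model converged.

She should fix the groups in advance, using subfamilies or deep, well-supported splits, and avoid groups with just a few short branches. Each is then tested, internal branches included, against an identical, explicitly designated set of insectivorous bats. Other fruit bats remain unlabelled, and the p-values are corrected for multiple comparisons.

If every estimate points towards intensification, redirecting the budget is reasonable, although nonsignificant groups remain uncertain. If the directions differ, she should repeat the combined run without the apparent driver and concentrate her measurements on any relaxed lineage. Those measurements are still necessary, because a relaxed gene may encode a functional enzyme.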